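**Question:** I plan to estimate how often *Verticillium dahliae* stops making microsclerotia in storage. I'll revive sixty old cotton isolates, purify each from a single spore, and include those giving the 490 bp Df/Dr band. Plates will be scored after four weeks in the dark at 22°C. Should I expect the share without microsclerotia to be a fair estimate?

**Best answer:** Most people would worry about mixed cultures in old stocks, but your single-spore step deals with that.

I'd look at how membership of the study is decided, which is by one marker. A marker's specificity is only as broad as its original testing, and outsiders that share it get their traits recorded as the target's. For instance, CD4 separates helper T cells from B cells in mice, but in rat spleen it marks many B cells, which then get counted as T cells.

For you, the troublesome outsider would be a fungus that gives the band and never made microsclerotia. Each one would be scored as a loss, pushing your estimate too high.

*Gibellulopsis nigrescens* fits that description. It occurs on cotton, looks similar, has only chlamydospores as resting structures, and can give the Df/Dr band for reasons not yet known. Because real *V. dahliae* can stop making microsclerotia, neither band nor plate settles identity.

Sequence ITS from all your candidates with ITS1/ITS4. Align and trim the reads with authenticated *Verticillium* and *G. nigrescens* references, then build a tree. Add A1f/A1r, with a positive control, because one *V. longisporum* lineage carries *V. dahliae*-type ITS. Calculate your share using only A1-negative isolates that cluster with *V. dahliae*.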